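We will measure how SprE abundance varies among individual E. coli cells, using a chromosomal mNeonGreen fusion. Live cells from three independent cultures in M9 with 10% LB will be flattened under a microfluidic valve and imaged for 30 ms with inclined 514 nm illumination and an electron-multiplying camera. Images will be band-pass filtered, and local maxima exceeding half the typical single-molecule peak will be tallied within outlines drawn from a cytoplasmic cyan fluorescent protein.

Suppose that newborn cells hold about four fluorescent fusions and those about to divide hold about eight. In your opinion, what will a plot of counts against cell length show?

I start from the fact that a cell roughly doubles its length between birth and division, so going from four fusions to eight means a nearly constant concentration. Would the counting distort that?

False spots are my first thought, since even one or two per cell would matter. But a single mNeonGreen is bright on this kind of camera, and half its peak should lie several noise deviations above the filtered background. Autofluorescence at 514 nm is weak and mostly diffuse, flushing or squeezing away medium limits its contribution, and the cyan protein is barely excited. I would expect well under one false spot per cell, which a strain carrying only the cyan marker would confirm.

Then I wonder whether merging spots would flatten the upper end. Eight molecules overlap more than four in the same space, but the longer cell also has twice the area. At roughly one molecule per square micrometre and 0.3 µm resolution, I estimate losses of around 10–15% at both ends. That lowers the slope slightly without creating a plateau.

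I therefore expect mean counts to rise approximately linearly with length, from three or four in newborns to about seven in cells near division, close to a doubling. Individual cells will scatter widely in integer steps, by roughly two to three counts from Poisson variation alone and more if expression is bursty. Binning by length should show the trend clearly, with counts per unit length staying nearly flat.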